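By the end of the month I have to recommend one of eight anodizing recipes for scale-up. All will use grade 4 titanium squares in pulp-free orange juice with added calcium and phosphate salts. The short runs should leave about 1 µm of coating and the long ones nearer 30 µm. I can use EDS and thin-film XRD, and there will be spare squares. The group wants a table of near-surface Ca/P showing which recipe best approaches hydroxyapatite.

The choice that matters most is the direction I measure from. On coatings like ours, EDS aimed at the coated face can give Ca/P several tenths above a polished cross-section, and being 30 µm thick is no protection. Taking the face value nearest 1.67 could cost us the mostly hydroxyapatite recipe and send one with none detectable to scale-up. Sections track XRD better overall, so they will order my table.

First comes everything that needs an intact square. I'll check a flat hydroxyapatite standard, recalibrate if it's far from 1.67, and collect spectra from several areas of each face at 12 kV. Thin-film XRD also has to precede cutting.

Next I'll section squares from all eight recipes and set them in conductive epoxy. Wet grinding at 220 grit, then 9 µm diamond, then 0.02 µm colloidal silica is a workable preparation.

Back at the microscope, I'll run three line scans through each coating at 12 kV and 5,000–10,000×. For the thick ones, I'll take three points per micrometer and calculate atomic Ca/P over the outermost 2 µm. For those near 1 µm, I'll take ten points per micrometer over the outermost 0.5 µm, noting that the beam also samples outside that window.

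The table needs columns for both views. Any gap might come from depths blending in the face spectra, or from calcium-rich residue lost in wet polishing, and these measurements won't tell me which. I also won't label the section ratio as the true composition, because its absolute accuracy hasn't been established.

Last, I'll set the diffraction results beside the ranking. A mixed-phase coating can contain hydroxyapatite and still read low in section, so XRD overrules the ratio on whether it's there.

My recommendation will be the recipe with the best section ratio among those with hydroxyapatite confirmed by diffraction.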